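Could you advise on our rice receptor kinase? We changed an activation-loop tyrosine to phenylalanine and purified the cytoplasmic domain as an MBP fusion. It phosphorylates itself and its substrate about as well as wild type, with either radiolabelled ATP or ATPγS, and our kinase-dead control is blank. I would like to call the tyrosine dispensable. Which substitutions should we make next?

Change the tag before making more substitutions. A mutant that works on MBP can be almost inactive on GST, even when wild type tolerates both. Your two readouts tested one construct.

Purify mutant, wild type and kinase-dead with both tags in parallel, and remove the tags from a portion. At equal molarity, compare linear rates within each format as (mutant − dead) / (wild type − dead). Call the substitution tolerated only if activity persists across formats and independent preparations. Report any disagreement as construct-dependent, since neither tag is known to be more faithful.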